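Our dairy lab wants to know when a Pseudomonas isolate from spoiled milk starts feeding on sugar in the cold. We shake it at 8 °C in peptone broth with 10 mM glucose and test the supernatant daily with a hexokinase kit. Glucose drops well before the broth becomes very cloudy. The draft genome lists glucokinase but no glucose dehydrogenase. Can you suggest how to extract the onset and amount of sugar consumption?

That early drop may mark oxidation rather than feeding. Many pseudomonads turn glucose into extracellular gluconate, which your kit misses, and take it up later. Meanwhile, they can grow on peptone. Glucose can therefore almost disappear with little of its carbon consumed, and a dehydrogenase missing from the annotation is no assurance against this.

Repeat the time course in replicate, keeping sterile broth as your baseline. Continue into stationary phase, adding extra samples as glucose gets low. Run a gluconate assay beside your kit on every cleared supernatant, and look for 2-ketogluconate too, since some pseudomonads release it.

Plot each compound and their combined concentration, S, alongside growth. The onset you want is the first time S falls by more than replicate scatter can explain. With S in mM, the amount consumed is 6 × [S(0) − S(t)] mmol of carbon per liter.

Conversion figures from other organisms may not apply to your isolate in the cold. Should both acids prove negligible throughout, your present glucose curves are a fair estimate of uptake.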